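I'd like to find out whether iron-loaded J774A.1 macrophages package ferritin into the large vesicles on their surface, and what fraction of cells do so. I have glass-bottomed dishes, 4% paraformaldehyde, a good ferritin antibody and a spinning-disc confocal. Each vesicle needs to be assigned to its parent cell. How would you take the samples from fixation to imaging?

You need to open a compartment without loosening it from its neighbour. Reagents that open things seldom stop there, and a tenuous connection is usually the first casualty. Yeast researchers see something similar when a protein forms foci under mild heat but fails to pellet with the usual granule markers, probably because breaking the cells disrupts its association.

For you, the disruptive step is permeabilization. A cell stripped of its vesicles would be scored as a non-exporter, making ferritin release look rarer than it is.

These vesicles can leave fixed cells at only 0.01% SDS plus 0.004% Triton X-100. After fixing and rinsing, give them 0.0015% SDS plus 0.0006% Triton in PBS for 8 minutes at room temperature. Wash once, gently, then block and stain without detergent. Check that ferritin signal exceeds isotype and no-detergent controls. Around half the vesicles may be lost regardless, so both your count per cell and your fraction of exporting cells will be minimum estimates.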